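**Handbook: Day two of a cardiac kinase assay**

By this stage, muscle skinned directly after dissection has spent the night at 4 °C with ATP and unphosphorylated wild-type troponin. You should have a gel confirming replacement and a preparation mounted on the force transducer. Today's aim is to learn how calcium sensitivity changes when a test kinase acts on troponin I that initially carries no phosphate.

1. **Wash three times in rigor buffer to remove ATP.** Retained kinases probably used it overnight, so exchange alone can leave about one phosphate per troponin I, masking your effect.
2. **Wash three times in EGTA-free rigor buffer containing 1 mM MnCl₂.** Lambda phosphatase requires manganese.
3. **Add that enzyme at 3,000 units/mL for one hour at room temperature.** Dephosphorylating last avoids overnight rephosphorylation.
4. **Give three ten-minute relaxing washes and measure promptly.** Delay could let phosphate return.
5. **Verify less than 0.1 mol Pi/mol by Phos-tag blot.** Evidence for this procedure is limited.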